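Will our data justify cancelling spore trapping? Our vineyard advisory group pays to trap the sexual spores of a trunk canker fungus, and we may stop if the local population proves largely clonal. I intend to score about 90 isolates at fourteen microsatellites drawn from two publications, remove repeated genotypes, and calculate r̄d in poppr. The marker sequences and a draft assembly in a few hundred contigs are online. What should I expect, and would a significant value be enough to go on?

Microsatellite data arise when someone finds a repeat, designs primers around it and gives the product a name. Each name becomes a column in your spreadsheet, and nothing in that process guarantees that two columns represent different DNA. In the pine fungus *Lecanosticta acicola*, one assembly puts one published marker inside another and shows a second pair partly overlapping. How common this is elsewhere is unknown, so for your fungus it is a possibility to check.

Testing random mating with r̄d assumes unlinked loci, and overlapping markers are tightly linked. If you have some, r̄d will probably lean toward clonality, although the size of that bias hasn't been established. I would proceed as follows.

1. Search all fourteen sequences against the assembly with blastn, recording contig, start and end.
2. Group markers that are nested, overlapping or near one another. Different contigs don't guarantee independence.
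3. Run your planned analysis with 999 permutations as a baseline.
4. If there are groups, start by trying one representative of each, along with all ungrouped markers. Go back to the complete isolate list, redefine multilocus genotypes and clone-correct again, since fewer markers may distinguish fewer genotypes. Retest with 999 permutations.
5. Repeat using the other representatives.
6. If the conclusion changes, separately remove the same number of unrelated markers from the full fourteen. If that also erases significance, lost power is a plausible explanation. If it doesn't, redundancy looks more likely.
7. If association survives, try testing within each lineage, because a mixture of lineages can generate it too.

Should the draft prove unusable, cross-tabulate alleles and run `pair.ia` to look for redundant pairs. That cannot prove physical linkage, so present any removals as a sensitivity analysis.

When full and pruned panels agree, call the conclusion robust to pruning. When they differ, give your group the pruned result with your assessment of power, and don't cancel trapping over a signal that only the full panel shows.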